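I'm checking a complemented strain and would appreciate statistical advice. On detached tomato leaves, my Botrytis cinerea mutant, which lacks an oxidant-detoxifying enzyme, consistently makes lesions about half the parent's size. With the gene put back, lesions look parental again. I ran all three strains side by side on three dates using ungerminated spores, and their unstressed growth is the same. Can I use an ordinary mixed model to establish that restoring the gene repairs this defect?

Fit lesion area to strain, accounting for date, plant and any repeated spots on a leaf, and estimate the complemented strain's difference from both the mutant and the parent. Your ordinary model is the right one.

The worry with detached tomato arises when a detoxification mutant looks normal or barely affected. That tissue can conceal a weakness, so calling the gene dispensable requires parallel tests on attached leaves of other hosts. Your mutant already makes lesions half the usual size. The defect you want to repair is plainly visible, and this assay can therefore show whether it goes away.

Use areas with the droplet subtracted, express them relative to the parent on each date, and include the proportion of spots that formed lesions. Look for a clear improvement over the mutant and a confidence interval against the parent narrow enough to exclude an important remaining deficit. If you get both, write that reintroducing the gene restores lesion formation on detached tomato leaves. You need no additional hosts to support that statement.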